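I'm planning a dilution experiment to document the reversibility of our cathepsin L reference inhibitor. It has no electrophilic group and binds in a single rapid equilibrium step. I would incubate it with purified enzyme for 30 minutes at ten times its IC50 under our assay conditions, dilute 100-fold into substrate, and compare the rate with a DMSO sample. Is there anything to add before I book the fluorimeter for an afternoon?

An afternoon is enough. A short incubation can mislead when inhibition keeps changing after the enzyme has gone quiet. Certain unsaturated esters, for instance, let cathepsin L recover when diluted after an hour but scarcely at all after twelve, and a reversible aldehyde does likewise. Compounds like those need comparing at both times.

Yours carries no electrophile and reaches equilibrium in one fast step. The complex you dilute at 30 minutes is already the final one, so an overnight sample would only give you older enzyme.

Prepare the DMSO sample at the same moment as the inhibitor sample, match their solvent content, and dilute them identically. Divide the steady rate with inhibitor by the steady control rate. Dilution takes your compound to a tenth of its IC50, so for simple binding you should expect a prompt return to about 90% of control, with the shortfall due to the inhibitor still present.

Keep the 30-minute incubation, and report recovery near that level as rapidly reversible inhibition.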